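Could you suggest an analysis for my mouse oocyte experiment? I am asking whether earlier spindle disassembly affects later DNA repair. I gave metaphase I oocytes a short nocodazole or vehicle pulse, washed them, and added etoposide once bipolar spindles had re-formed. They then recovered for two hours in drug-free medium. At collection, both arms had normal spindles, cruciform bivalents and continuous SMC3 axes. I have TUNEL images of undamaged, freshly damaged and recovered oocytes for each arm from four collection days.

You can use the standard TUNEL analysis. A falling signal is suspect when damaged oocytes recover while their microtubules are missing, since the bivalents then lose their organisation and remaining breaks probably go unlabelled. Your spindles were back before the etoposide went in, so damage and spindle loss never coincided, and both arms finished with normal chromosomes.

Outline the chromosomes using the DNA channel, measure mean TUNEL intensity inside that outline, and subtract local background. Use the same settings throughout, with the group labels hidden. Obtain one value per oocyte, then average within each condition and collection day.

Next, calculate (recovered − undamaged)/(freshly damaged − undamaged) for each arm on each day, using that arm's own reference groups. This gives four pairs of values for the fraction of signal remaining. Plot the pairs and report their mean difference with a confidence interval, treating the day as the replicate. Read a smaller fraction as more repair. If the arms are similar, say that you detected no effect of the earlier disassembly.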